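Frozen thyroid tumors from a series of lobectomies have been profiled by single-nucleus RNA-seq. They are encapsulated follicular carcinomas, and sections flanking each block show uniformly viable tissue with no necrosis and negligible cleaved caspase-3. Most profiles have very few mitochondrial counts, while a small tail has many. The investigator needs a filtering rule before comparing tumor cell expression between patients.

Start from where the molecules originate. A profile contains N UMIs from nuclear genes and M from mitochondrial genes, giving a percentage p = 100 × M / (M + N). Nuclei contain no mitochondria, so clean isolation puts p near zero.

Attached cytoplasm and ambient RNA raise M for technical reasons. Cell death inside the patient can also raise p. When that second source is substantial, as in necrotic anaplastic carcinoma, filtering tightly on p removes real populations, often including malignant ones. That would justify a provisional ceiling near 50%, followed by clustering and tissue checks.

Here the flanking sections are viable throughout and show essentially no apoptosis. The second source therefore drops out, leaving preparation as the reasonable explanation for the tail. A looser ceiling would mainly admit contaminated profiles.

The ordinary rule follows. Correct ambient RNA, remove doublets, and require roughly 500 UMIs and 300 genes, adjusting for each library. Discard profiles with p above about 5%, then normalize, cluster and make the planned comparison.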